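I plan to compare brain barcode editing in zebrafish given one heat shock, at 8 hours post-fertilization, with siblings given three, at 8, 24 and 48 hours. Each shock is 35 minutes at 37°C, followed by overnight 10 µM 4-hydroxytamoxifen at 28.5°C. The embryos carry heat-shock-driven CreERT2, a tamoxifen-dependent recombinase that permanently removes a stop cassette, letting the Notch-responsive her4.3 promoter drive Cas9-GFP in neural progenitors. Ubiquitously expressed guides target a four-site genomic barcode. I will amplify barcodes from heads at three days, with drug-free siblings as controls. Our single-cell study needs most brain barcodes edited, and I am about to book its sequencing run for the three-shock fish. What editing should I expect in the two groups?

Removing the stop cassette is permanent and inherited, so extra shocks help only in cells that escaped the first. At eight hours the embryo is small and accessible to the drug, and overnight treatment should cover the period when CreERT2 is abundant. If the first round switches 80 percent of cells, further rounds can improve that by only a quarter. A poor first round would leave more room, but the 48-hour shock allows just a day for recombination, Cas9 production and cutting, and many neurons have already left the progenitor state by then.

So the groups could look alike either because one shock is plenty or because all three accomplish little. Those possibilities mean opposite things for your booking. Which is it, given that each shock supplies the recombinase only transiently?

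I cannot settle that by argument. Experimental measurement indicates, on a small body of evidence, that both schedules leave editing low, around a fifth of brain barcodes after one shock and scarcely more after three. Frequent pulsing in the drug raises it to a clear majority, so the promoter and guides are capable of what you need. Too little Cre per pulse is the likely, unproven explanation.

I am fairly confident that neither group will meet your target, so leave the run unbooked. Follow the 8-hour treatment with 16 thermocycler pulses starting at 24 hours, each 25 minutes at 37°C with 45 minutes of recovery at 28.5°C, keeping embryos singly in 10 µM 4-hydroxytamoxifen. Commit after a small pilot shows that most brain barcodes are edited.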